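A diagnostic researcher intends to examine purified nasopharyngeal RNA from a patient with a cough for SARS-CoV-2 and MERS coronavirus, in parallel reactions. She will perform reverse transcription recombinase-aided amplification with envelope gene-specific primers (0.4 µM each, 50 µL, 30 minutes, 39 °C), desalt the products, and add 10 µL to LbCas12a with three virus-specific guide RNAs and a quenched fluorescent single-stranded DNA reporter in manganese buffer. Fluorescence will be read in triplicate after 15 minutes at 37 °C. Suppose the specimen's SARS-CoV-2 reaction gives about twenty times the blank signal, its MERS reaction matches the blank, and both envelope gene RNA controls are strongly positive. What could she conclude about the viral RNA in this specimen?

My first question is whether something other than target recognition could produce that fluorescence. Manganese can enhance Cas12a activity, including unwanted cleavage, and recombinase amplification readily makes primer artefacts. But the buffer background is already in the blank, and primer artefacts are unlikely to match virus-specific guides. The same specimen also went through the MERS reaction and stayed at baseline, which argues against a contaminating nuclease or fluorescent material. Nonspecific activity would have to be both large and confined to one reaction to explain a twentyfold signal, and I find that unlikely.

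Next I wonder about amplicon carryover, because desalting means opening tubes of amplified product. Even a trace entering a later amplification could give a strong positive. A quiet no-template blank taken through the whole procedure would argue against general contamination, and nothing described suggests a sporadic event. I would treat it as the usual reason to confirm a clinical positive from a fresh aliquot.

Could the MERS result be falsely negative? Its positive control shows that the primers, guides and enzymes work, while successful SARS-CoV-2 amplification from the same extract makes serious inhibition or wholesale RNA degradation unlikely. The two envelope genes are also different enough for specific primers and guides to separate them, and parallel reactions cannot compete for reagents. A very small amount of MERS RNA could still escape detection.

I would conclude that the specimen contains SARS-CoV-2 envelope gene RNA and has no MERS coronavirus RNA detectable at this assay's sensitivity. She can report it as SARS-CoV-2 detected and MERS not detected. The twentyfold signal is a qualitative result after amplification, so it does not give a viral load or show that the virus is infectious.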